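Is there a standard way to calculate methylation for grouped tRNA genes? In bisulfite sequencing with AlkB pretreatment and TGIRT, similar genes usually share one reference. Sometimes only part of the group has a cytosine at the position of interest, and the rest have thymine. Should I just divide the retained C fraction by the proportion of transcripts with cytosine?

Only do that if the other transcripts almost never read as C. Modified uridines, notably acp3U around position 20, withstand AlkB and are often read as C after TGIRT, so division can amplify an entirely false signal.

In an AlkB library without bisulfite, distinguish members using other positions. Measure the C-encoding proportion, f, and the rate at which U members read as C, e. Expect retention of (1−f)·e with no methylation. Claim m5C only when retention clearly exceeds this or persists in independently identified C members. Otherwise, don't call it a modified cytosine.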